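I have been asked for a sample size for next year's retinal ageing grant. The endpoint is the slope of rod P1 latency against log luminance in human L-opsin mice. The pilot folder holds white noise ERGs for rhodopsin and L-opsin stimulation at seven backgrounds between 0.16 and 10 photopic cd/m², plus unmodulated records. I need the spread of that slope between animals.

That spread is meaningless if I mix waveforms. From about 2.5 cd/m², the rhodopsin response may resemble an almost full-sized cone response upside down, and peak picking would still return believable latencies. I will first overlay each trace on the noise, the dimmest rod response and the matching L-opsin response multiplied by −1. Only rod-shaped levels will enter my slopes and power calculation. Inverted ones get their own figure, with their sign intact. Other labs report mixed results, so I must check for the reversal in this pilot.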